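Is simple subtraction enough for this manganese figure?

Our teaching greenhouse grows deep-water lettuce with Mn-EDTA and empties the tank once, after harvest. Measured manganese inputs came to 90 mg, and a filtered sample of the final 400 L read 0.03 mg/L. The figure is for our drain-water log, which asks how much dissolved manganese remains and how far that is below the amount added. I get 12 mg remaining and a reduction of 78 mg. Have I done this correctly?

Yes, both numbers are right. Trouble arises when manganese lost from solution is reported as plant uptake, because the crop sometimes contains less than half of it. Answering that question takes dry weights and tissue concentrations. Your log asks only about what is dissolved in the water, which you measured directly, so the destination of the rest does not affect the entry. Record 400 L × 0.03 mg/L = 12 mg remaining, and 90 − 12 = 78 mg removed from solution, a reduction of about 87%.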